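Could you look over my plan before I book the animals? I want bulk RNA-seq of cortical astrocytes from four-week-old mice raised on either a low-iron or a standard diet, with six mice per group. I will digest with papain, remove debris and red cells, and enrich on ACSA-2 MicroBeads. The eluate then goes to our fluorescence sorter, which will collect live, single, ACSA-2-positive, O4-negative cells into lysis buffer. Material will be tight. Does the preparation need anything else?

Your sorter gate excludes O4-positive cells, and that settles the main question about astrocytes prepared at this age.

In juvenile, actively myelinating mouse forebrain, an ACSA-2 bead eluate can contain many cells bearing the oligodendroglial marker O4. The share can be about a third, although that figure rests on thin data. Trouble arises when such an eluate is lysed directly for bulk sequencing, because a difference in contamination between groups can look like a change in astrocyte gene expression. People in that position should stain a pilot from each group, and deplete with anti-O4 beads first if intact O4-positive cells are common or unequal.

Your beads only enrich the sample, and the sorter decides what reaches the lysis buffer. Even if the diet changes how many O4-positive cells come off the column, the gate rejects them in both groups. A depletion column would duplicate that job, add handling and possibly lose astrocytes you cannot spare.

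Set the gates with your usual staining controls, apply them identically to both diets, and go ahead as planned.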